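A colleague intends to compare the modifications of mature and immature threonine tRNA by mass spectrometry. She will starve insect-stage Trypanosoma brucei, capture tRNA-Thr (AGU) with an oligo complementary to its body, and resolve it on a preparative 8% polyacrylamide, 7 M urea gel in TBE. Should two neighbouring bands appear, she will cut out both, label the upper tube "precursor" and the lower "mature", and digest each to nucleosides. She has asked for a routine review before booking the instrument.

The tubes get their names from gel position alone, and digestion will then destroy the ends that could correct those names. In starved insect-stage T. brucei, tRNA-Thr lacking its 3′ CCA runs above the intact form on this gel, despite having three fewer nucleotides. Cutting the bands out for a spectrometer does not change their order. Her "precursor" tube should be expected to hold trimmed tRNA, and her comparison would be wrongly presented as one about maturation.

Why would the shorter molecule lag? My best guess is the missing tail itself, perhaps acting through a different fold, since nucleoside modifications are much alike in fed and starved cells. Could it instead carry an adduct or an unusual end? It could, though I think that less likely, so she should keep some of each eluate undigested.

Before the preparative run, she should do the following.

1. Set aside starved RNA, prepare a fed control, and deacylate both in mild alkali. An extra band that persists is not aminoacylated tRNA.

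2. Treat half of each sample with ligase, an adapter and a splint that pairs only with a complete CCA terminus. Leave the other half unligated.

3. Run all four under the preparative gel conditions, blot, and probe the tRNA body. The band that ligation moves is the one with a tail.

4. Reprobe for leader and trailer sequences to rule out real precursors.

5. If neither band moves convincingly, test the efficiency of ligation and sequence RNA from each slice.

If she wants the relative amounts, she should use trimmed/(trimmed + intact) from the unligated lanes, omitting tRNA halves.

I recommend marking the tubes simply "upper" and "lower" for now, and postponing digestion until the end test allows her to rename them "tailless" and "intact".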